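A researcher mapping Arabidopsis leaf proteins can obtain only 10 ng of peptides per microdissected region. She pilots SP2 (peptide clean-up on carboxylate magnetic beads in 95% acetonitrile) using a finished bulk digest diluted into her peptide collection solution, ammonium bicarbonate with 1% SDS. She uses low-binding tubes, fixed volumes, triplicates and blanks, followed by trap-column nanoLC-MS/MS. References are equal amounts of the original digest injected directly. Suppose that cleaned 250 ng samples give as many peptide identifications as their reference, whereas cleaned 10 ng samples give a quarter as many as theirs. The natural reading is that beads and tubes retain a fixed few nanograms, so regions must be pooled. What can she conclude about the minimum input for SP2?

The pilot is well protected against ordinary handling problems. A finished digest removes digestion efficiency from the comparison, triplicates expose erratic bead handling, and matched references allow for the fewer identifications expected at 10 ng. If surfaces retained several nanograms, the loss would be negligible at 250 ng and severe at 10 ng, just as supposed.

However, identifications do not measure recovery, so I would ask whether the peptides could be present but undetected. The cleaned samples started in 1% SDS, whereas the references never met that solution. Every 10 µL contains 100 µg of detergent, and even 99.9% removal would leave 100 ng, ten times the smaller peptide input. With fixed volumes, both inputs should receive roughly the same residue. Any resulting ion suppression could leave most signals identifiable at 250 ng while pushing many below threshold at 10 ng. A fixed amount of contaminant would then look just like a fixed loss.

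Nothing in the design excludes this. The trap column washes away ammonium bicarbonate, but a reversed-phase trap retains SDS and can release it during the gradient. The blanks reveal background identifications, but contain no added peptides whose suppression could be measured. Low-binding tubes reduce adsorption without showing how much remains.

The distinction matters because pooling sacrifices spatial or individual resolution, while carryover might be cured by better washing or a different collection solution. The explanations do diverge for peptides added after clean-up, which encounter the residue but never the beads.

She can therefore conclude only that this workflow performs poorly at 10 ng, without assigning a minimum input to SP2. Before pooling, she should process peptide-free collection solution, add 10 ng of digest to the eluate, and compare matched peptide intensities with those of the direct reference and the cleaned 10 ng samples. A spike that matches the reference would support physical loss, one that matches the cleaned samples would implicate carryover, and an intermediate result would suggest both. I would withhold the recommendation to pool until that comparison is made.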